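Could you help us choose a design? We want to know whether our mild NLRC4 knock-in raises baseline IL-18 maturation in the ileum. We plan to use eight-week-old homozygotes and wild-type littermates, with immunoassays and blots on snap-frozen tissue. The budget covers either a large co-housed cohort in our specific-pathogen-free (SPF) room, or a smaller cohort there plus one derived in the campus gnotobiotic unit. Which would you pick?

Start with how quiet your control really is. If its surroundings already do what your manipulation does, you are comparing two treated groups, and the gap will undersell the treatment. Protein chemists meet this when they engineer two cysteines so that a crosslinker can lock a protein's shape. The untreated protein can act locked already, probably because the cysteines bond spontaneously, and so locking seems to achieve little.

In your mice, the normal gut flora induce IL-18 whatever the genotype. That is probably enough to conceal a mildly overactive inflammasome, even between littermates. A large SPF cohort could give you a precise, tiny difference and persuade you that the mutation does nothing.

I would take the second design. Germ-free wild types have hardly any intestinal IL-18, so any that the mutation sustains can stand out. Have heterozygous embryos transferred to germ-free foster mothers, intercross, and keep the litters in isolators until harvest. Budget several months. Run both genotypes from both housings together, since your allele might depend on microbes, and test the genotype-by-housing interaction. Check that the wild-type background has fallen, then look for a stronger 18 kDa band in the mutants.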